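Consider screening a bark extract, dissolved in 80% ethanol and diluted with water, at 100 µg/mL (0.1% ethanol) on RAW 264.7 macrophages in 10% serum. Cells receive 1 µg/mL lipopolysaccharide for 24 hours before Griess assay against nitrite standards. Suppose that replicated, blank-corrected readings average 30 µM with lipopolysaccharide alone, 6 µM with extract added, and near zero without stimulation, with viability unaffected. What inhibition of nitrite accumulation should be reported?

Let's start at the cell, where lipopolysaccharide induces nitric oxide synthase. Fewer living cells would make less nitric oxide, but viability is unaffected. We also bring in ethanol with the extract, so could that suppress production? The 80% describes the stock, and the cells see only 0.1%, roughly 17 mM. That is a routinely tolerated vehicle level, at which we would expect a small effect at most. To explain our result it would have to remove four fifths of the response, which is implausible. Matching ethanol in the lipopolysaccharide control is sensible, but should barely move the number.

Next, nitric oxide leaves the cell and oxidises to nitrite and nitrate, and Griess detects only the nitrite. Bark polyphenols could intercept some nitric oxide or change that split. This would still be a real reduction in nitrite accumulation, so it limits what we can say about mechanism without changing the quantity requested.

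Finally, we acidify the supernatant and turn nitrite into an azo dye. Extract colour is handled by the blank correction, and this little ethanol will not disturb the chemistry. Phenolics could compete for nitrite during colour development, but sulfanilamide is in large excess over the diluted extract, so losing most of the signal here is unlikely. Spiking nitrite into extract-containing medium would confirm recovery if we pursue the hit. Both 6 and 30 µM lie within the usual working range, and the unstimulated baseline leaves essentially nothing to subtract.

We therefore calculate (30 − 6)/30 and report about 80% inhibition of lipopolysaccharide-induced nitrite accumulation at 100 µg/mL over 24 hours, with no detectable loss of viability. Whether that reflects less synthase, lower enzyme activity or scavenging is a question for follow-up work.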